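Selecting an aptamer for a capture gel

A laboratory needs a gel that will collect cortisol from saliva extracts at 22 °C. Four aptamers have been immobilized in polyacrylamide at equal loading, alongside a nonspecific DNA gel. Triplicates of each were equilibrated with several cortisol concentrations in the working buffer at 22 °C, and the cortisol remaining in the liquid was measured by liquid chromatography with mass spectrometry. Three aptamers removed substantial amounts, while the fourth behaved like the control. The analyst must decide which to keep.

Calculate bound cortisol by mass balance, and rank the gels on that quantity. These measurements can be taken at face value.

More caution is needed when a sensor reports an aptamer's change of shape, as an aptamer gel on an electrochemical transistor appears to do. There, temperature may leave the empty aptamer already folded for binding, so that it captures its target without producing a signal. At other temperatures the signal may even reverse. Such sensors must be compared at several controlled temperatures.

Here, however, the instrument counts cortisol left in the liquid. A bound molecule is missing from that liquid whether or not the aptamer refolded to take it up. The assay was also run at the temperature of use, so a temperature series would add nothing to this decision.

The ordinary analysis proceeds as follows.

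1. For each tube, calculate uptake as n = n₀ − cV, where n₀ is the amount of cortisol added, c is its free concentration at equilibrium, and V is the liquid volume.
2. Subtract the uptake of the nonspecific DNA gel at the same free concentration, interpolating if necessary. This removes cortisol held in the gel's water or adsorbed to polymer and plastic, leaving the specific binding B.
3. Fit B = Bmax·c/(KD + c) for each aptamer that clearly exceeds the control. Bmax is the capacity, and KD describes affinity in the immobilized state.
4. Inspect the replicate scatter and check that the curve approaches a plateau. If it does not, add higher concentrations before quoting either parameter.
5. Choose the gel that binds most at the concentrations expected in the extracts, and confirm its recovery with a spiked extract.

The fourth aptamer can be set aside. Under the conditions in which it would have to work, it captures no detectable cortisol beyond background.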